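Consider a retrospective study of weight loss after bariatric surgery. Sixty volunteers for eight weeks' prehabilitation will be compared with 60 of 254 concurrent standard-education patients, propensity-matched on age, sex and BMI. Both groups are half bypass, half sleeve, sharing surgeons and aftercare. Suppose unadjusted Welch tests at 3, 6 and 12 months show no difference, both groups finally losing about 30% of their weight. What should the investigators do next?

It helps to follow a patient through this. She spends eight weeks exercising and changing her diet, then has an operation that sharply restricts her meals and alters her appetite signals. For months she eats about as little as her matched counterpart and receives the same aftercare. By the first comparison, much of her extra fitness may have faded, and her weight mainly reflects the surgery. Similar trajectories are therefore quite plausible.

I would first consider when her starting weight was taken. If she lost weight during prehabilitation, counting from the day of surgery would omit that benefit. A typical preoperative difference is roughly a few kilograms at most, against 35 to 40 lost overall. That is worth checking in the records, but is unlikely to conceal a large advantage.

She also volunteered, and matching on age, sex and BMI does not capture motivation. However, motivation would probably flatter prehabilitation, so it explains a null result poorly. To hide a real benefit, volunteers would need to be substantially disadvantaged, for example by much more diabetes, and nothing here suggests that. Procedure mix, surgeons and calendar period are already shared.

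Finally, a small effect could be missed. Assuming a standard deviation of roughly eight percentage points of weight loss, 60 patients per group gives a 95% interval of about three points either side of the difference. That can exclude a large benefit, though not one of a point or two.

The investigators should write this up as no detectable additional weight loss through 12 months, giving the differences, confidence intervals, baseline definition and follow-up numbers. A model respecting the matching and repeated measurements is a reasonable supporting analysis, and will probably agree. There is no reason to hunt through subgroups for an effect. Fitness, complications and longer-term regain remain separate questions.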